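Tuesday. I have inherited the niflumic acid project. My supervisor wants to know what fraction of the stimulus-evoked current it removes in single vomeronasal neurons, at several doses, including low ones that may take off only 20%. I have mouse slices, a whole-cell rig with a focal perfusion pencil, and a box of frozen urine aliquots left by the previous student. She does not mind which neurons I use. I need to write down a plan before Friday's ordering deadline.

I should start by asking how many picoamperes I am trying to see disappear. Urine would give me plenty of responders, but at 1:100 and −70 mV each would produce only 2–4 pA. A fifth of that is about 0.6 pA, which I would lose in the noise. Even at −100 mV, the whole response would be only around 15 pA.

Since any neuron will do, I can choose the stimulus for amplitude. I will order 17β-estradiol 3,17-disulfate (E1050). At 10 nM it can give around 500 pA, making my smallest effect about 100 pA. Nobody knows why the gap is so large. The evidence is also thin, coming from one laboratory's mice lacking one or both copies of the type 3 InsP3 receptor gene, so my first responders must confirm the size and stability with our mice and internal.

Each morning I will dilute the DMSO stock to 10 nM in extracellular solution and match the vehicle in every line. I will patch apically, where the steroid-sensitive V1R cells sit, hold at −70 mV and give focal 5 s pulses. I expect a peak at 5–6 s and a decay time constant of 2–2.5 s.

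Finding cells will be the slow part. I may get one in ten, or fewer than one in a hundred, so I will book the calcium imaging setup to help locate them.

Once I have a responder, I will repeat pulses in vehicle to learn its recovery interval, rundown and coefficient of variation (CV). I need CV × √(2/n) below about 0.07, so a CV of 0.10 would call for five pulses per condition. Then I will apply each dose, calculate 1 − I(drug)/I(control) against that same cell's control, and check recovery on washout. Any IC50 I report will be labelled apparent, because I will not have tested direct channel block.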